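A treatment meant for a whole population often reaches only part of it, and the remainder distorts the result. Cells given several plasmids together, for example, frequently express only some, for reasons unknown. Counting every cell with one marker as fully equipped understates what a fully equipped cell produces.

Likewise, small injections of tracer into the descending pathways of young mice miss the earliest-born cortical neurons. If all untraced cells are put in another projection class, that entire group is misassigned. In each case completeness is presumed.

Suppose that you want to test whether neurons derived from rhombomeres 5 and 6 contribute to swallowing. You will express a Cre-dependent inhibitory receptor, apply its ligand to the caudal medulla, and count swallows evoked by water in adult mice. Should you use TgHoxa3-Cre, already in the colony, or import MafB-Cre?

This test needs the whole lineage silenced, since spared members can keep a function going. Neurons without the receptor resemble the incompletely transfected cells, and could make the lineage look dispensable. As with the tracer, they form a distinct group, so more ligand won't recruit them.

Import MafB-Cre. It covers all of r6, whereas TgHoxa3-Cre covers r5 and rostral r6 and misses caudal r6.

1. Cross both drivers and Egr2-Cre (r3 and r5) separately to one reporter.
2. At E11.5, measure each caudal limit from the Egr2-Cre r5 stripe.
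3. Score receptor expression cell by cell in the target region, and check for late Cre expression, since some mature neurons express MafB.
4. If swallowing is unchanged under effective silencing with verified full coverage, conclude only that r5/r6 neurons within the ligand's reach are dispensable, since more rostral ones remain untested.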